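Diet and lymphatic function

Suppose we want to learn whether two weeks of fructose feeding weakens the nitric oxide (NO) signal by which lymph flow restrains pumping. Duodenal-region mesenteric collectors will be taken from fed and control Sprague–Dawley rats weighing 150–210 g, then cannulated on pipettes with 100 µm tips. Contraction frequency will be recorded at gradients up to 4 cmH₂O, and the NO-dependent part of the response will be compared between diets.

A diet can only be seen to weaken a response that the controls display, so segment length is the critical choice. Long pieces are convenient, but about nine in ten with three or four valves show no flow inhibition under these conditions, probably because shear is too low. Both groups would look flat, and the diet would seem harmless. Most two-valve segments respond, with frequency roughly halving at 4 cmH₂O, though variably. Differences in animals or preparation may account for some of that contrast.

1. Cut two-valve segments for both groups, and mount them on resistance-matched pipettes filled with Krebs containing 0.5% albumin. Add no arginine.
2. Equilibrate for 45–60 minutes at 3 cmH₂O and 37°C, then superfuse with albumin-free Krebs.
3. Record for two minutes each at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O.
4. Return to 3/3 for up to ten minutes, and accept only vessels that regain at least 75% of baseline amplitude.
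5. If flow has no effect, test the endothelium with 1–10 µM acetylcholine, which normally lowers frequency by about a third. Report these vessels, since endothelial impairment could be an effect of the diet.
6. Add 100 µM L-NAME to the bath for 20–30 minutes and repeat the pressure steps. This abolishes the flow response in normal two-valve segments. Avoid 1 mM, which progressively weakens contractions even without flow.
7. For each run, calculate inhibition as 1 − (frequency at 5/1 ÷ frequency at 3/3). Subtract the value after L-NAME from the value before it, and average within each rat.

Although 1 mM luminal L-arginine lets most long segments respond, it competes with L-NAME, and inhibition often survives the blocker. The subtraction would then understate the role of NO. Reserve it for work that requires length, and judge the diet by the L-NAME-sensitive inhibition in unsupplemented two-valve segments.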